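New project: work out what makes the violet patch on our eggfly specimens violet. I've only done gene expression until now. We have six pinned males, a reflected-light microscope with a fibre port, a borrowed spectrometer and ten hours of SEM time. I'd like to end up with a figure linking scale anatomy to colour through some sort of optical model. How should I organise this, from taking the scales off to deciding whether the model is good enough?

I'd measure spectra and anatomy on the same scales, then test whether the anatomy predicts the colour. My starting bet for male eggflies is a multilayer of lamellae stacked on the ridges, with a thin-film lower lamina as the main alternative.

Photograph the patches at several tilts first, then practise on one male and keep another intact. From the other four, lift about ten violet scales each with a fine needle, keeping cover and ground scales separate, plus some neighbouring black and white ones. Map their positions on the slide.

Measure both faces at 10x or 20x against a mirror of known reflectance, subtracting a dark reading and keeping the spot within one scale. Ridge reflections are directional, so tilt for maximum signal and record the angle. Check your usable range early, since the peak may lie in the ultraviolet, which ordinary microscope optics transmit poorly. On spare scales, add immersion oil: structural colour should vanish, leaving any pigment visible in transmission.

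Transfer the measured scales to carbon tape, cut some across with a fresh razor blade, and sputter on about 5 nm of platinum. Start at 3 to 5 kV. Spend two SEM hours surveying, six on cross-sections and keep two for repeats. Measure lamella thickness, air gaps, layer number and lower lamina thickness, correcting for tilt and coating. If the layers won't resolve, ask for TEM sections.

Use a transfer-matrix model, such as Python's tmm package, with a cuticle index of 1.56, averaging over your measured dimensions and the objective's angles. Compare ridge stack and lower lamina predictions before fitting anything. I'd accept a peak within about 20 nm, a similar width and the right shift with tilt, ideally confirmed on a male you haven't used for tuning. Don't reject the lower lamina on peak position alone, though, as its measured peaks can lie 40 to 80 nm to the red of those calculated from sections. This may not hold everywhere, so check underside spectra against sections at several thicknesses. If the offset is consistent, calibrate the lamina model for it and report the correction, but don't apply it to the ridges. Expect brightness to match less well, and only try full-wave simulation if the shape stays wrong.

For the figure, show the wing, a single scale, its cross-section, the model geometry and overlaid spectra with uncertainty bands.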